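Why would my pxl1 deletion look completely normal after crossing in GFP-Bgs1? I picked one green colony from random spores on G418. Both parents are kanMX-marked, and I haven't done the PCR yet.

Most likely your colony is pxl1+. Both parents carry kanMX, so G418 doesn't select for the deletion. If the loci are unlinked, about half the green spores will be pxl1+, and picking a healthy colony favors them.

- Run the PCR across a deletion junction and within pxl1, with both parents as controls. Primers inside kanMX alone won't distinguish them.
- If only the wild-type allele appears, screen 12 more green colonies, including small ones, or dissect tetrads. If both appear, restreak and check for a mixture or diploid.
- If it really is deleted, compare several tagged and untagged deletion siblings with Calcofluor. GFP-Bgs1 can partly rescue pxl1Δ, so expect milder but still visible septation defects, and measure the deletion's effect in untagged cells. Consistent rescue implicates the tag, while one normal isolate suggests a suppressor.

Switching the deletion to natMX would let you select it directly in future crosses.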